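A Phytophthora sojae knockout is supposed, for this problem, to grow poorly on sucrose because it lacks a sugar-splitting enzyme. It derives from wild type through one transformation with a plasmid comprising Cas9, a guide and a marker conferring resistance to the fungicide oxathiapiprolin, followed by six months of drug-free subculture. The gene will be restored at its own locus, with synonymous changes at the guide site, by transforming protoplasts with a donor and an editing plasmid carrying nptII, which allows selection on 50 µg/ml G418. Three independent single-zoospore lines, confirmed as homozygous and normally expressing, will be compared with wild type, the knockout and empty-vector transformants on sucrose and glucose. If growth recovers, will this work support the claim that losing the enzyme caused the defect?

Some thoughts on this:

Your knockout may still carry its original plasmid, because six months without selection does not guarantee the loss of integrated DNA. A retained marker would spoil the second selection if both rounds used the same drug, since untransformed cells would survive. Here, though, the first marker confers resistance to oxathiapiprolin, which targets a lipid-binding protein, whereas G418 acts on ribosomes. There is no reason to expect cross-resistance, and the first plasmid as you describe it has no nptII, so selection should work.

Cas9 and the original guide could also have persisted and might cut the restored gene. Your synonymous changes at the guide site protect against that while preserving the protein. Such changes can occasionally disturb expression, but you are confirming normal expression at the native locus. Using homozygous single-zoospore lines also removes the concern that a mixture of repaired and unrepaired nuclei could blur the result.

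The knockout could carry unrelated changes too, acquired through off-target cutting, protoplast regeneration or prolonged subculture. Those would pass into both the restored lines and the empty-vector transformants. If they caused the poor growth, putting the enzyme gene back should leave the defect in place. Recovery in that same background therefore points to the gene, and a chance suppressor is unlikely to arise in three independent restored lines while sparing the controls.

The second transformation or its marker might itself alter vigor. Your empty-vector lines share that treatment, and the glucose comparison separates a general growth change from one specific to sucrose. Glucose needs no splitting, so it bypasses the step that the missing enzyme is supposed to perform.

If growth on sucrose recovers in the restored lines while the knockout and empty-vector lines remain impaired, the work will support your claim that losing the enzyme caused the defect. I am confident in that reading, because your comparisons cover the credible alternatives, and you can proceed as planned.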